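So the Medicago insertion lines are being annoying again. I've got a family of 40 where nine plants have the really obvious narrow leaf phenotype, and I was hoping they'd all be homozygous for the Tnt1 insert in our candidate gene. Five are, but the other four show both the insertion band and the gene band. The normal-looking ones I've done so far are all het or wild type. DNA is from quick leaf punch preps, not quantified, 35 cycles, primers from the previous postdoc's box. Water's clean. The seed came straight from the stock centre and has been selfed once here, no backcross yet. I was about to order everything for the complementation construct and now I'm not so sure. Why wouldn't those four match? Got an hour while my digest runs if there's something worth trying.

Hold the order. Tnt1 lines carry dozens of insertions, so another, possibly linked, could be responsible. However, all nine carry yours and no normal plant is homozygous so far, so first check whether those four are miscalled.

- Punch carryover can give a gene band at 35 cycles. Use your hour to resample the four with clean blades and start separate reactions for each allele at 30 cycles, with homozygous, heterozygous, wild-type and extraction blank controls.
- Meanwhile, look at the old gel, where weak gene bands would favour carryover, and BLAST the inherited primers to check they uniquely flank the insertion.

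If the gene bands vanish, finish genotyping the family and order. If your homozygous control gains one too, sequence the band from it and the four, since primers can amplify a close paralog when no intact target competes. If the bands hold and that control stays clean, check the line's other flanking sequence tags for cosegregation. Either way, backcross and request an independent allele.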